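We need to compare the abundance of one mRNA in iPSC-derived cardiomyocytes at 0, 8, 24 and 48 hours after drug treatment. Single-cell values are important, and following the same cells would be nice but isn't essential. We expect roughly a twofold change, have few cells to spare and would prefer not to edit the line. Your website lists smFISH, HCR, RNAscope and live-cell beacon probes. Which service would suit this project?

We'd recommend smFISH. It gives absolute counts per cell, readily resolves a twofold change and needs no editing. You would fix separate wells at each time point, so you'd be comparing populations of single cells.

To save material, plate about 10,000 to 20,000 cells per well in an optical 96-well plate or small chambers. Include time-matched vehicle controls and aim to score 100 cells per condition, ideally from three differentiations. We'd use a far-red dye because cardiomyocytes are autofluorescent, and record cell area and nuclear number, since size and binucleation affect counts. A pilot with one probed and one probe-free well will check signal and background.

The other services suit different situations:

- HCR is better if background is high or the transcript is too short for the usual 25 to 48 smFISH probes, though amplification needs tuning to keep spots countable.
- RNAscope is useful for tissue sections or stubborn background, but usually costs more.
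- Live-cell beacons can follow individual cells, but reliable single-molecule counting generally needs an engineered repeat array. Delivery also costs cells, and bound probes can alter RNA levels, so we wouldn't use them here.

To get started, send us the transcript ID, any isoforms that matter and a rough expression level, so we can check the probe design.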